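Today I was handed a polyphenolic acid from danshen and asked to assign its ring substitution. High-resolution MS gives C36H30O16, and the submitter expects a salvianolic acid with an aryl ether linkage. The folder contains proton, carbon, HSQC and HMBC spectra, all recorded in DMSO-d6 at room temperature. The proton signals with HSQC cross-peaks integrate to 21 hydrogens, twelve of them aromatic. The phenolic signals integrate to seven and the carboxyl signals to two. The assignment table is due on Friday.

Before I read substitution from proton counts, I need to know that the count is complete. Acids of this family can have aromatic or oxymethine signals broadened out of sight in DMSO-d6, making a ring look more substituted than it is. That would leave hydrogens in the formula unexplained, and I would then add a few microlitres of D2O and look for new peaks.

Here the balance is 30 − 21 − 9 = 0. The nine exchangeable protons come from measured integrals, so I have not simply labelled a shortfall as hydroxyl. There is no hydrogen left to be hiding, and I have no reason to book a D2O run or warm spectra.

I will work with the folder as it stands. I will group the twelve aromatic protons into spin systems by their couplings, confirm that each splitting has its partner, and read off each ring's pattern. HSQC will give me the attached carbons, and HMBC will connect the rings to their side chains. Then I can write the table.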